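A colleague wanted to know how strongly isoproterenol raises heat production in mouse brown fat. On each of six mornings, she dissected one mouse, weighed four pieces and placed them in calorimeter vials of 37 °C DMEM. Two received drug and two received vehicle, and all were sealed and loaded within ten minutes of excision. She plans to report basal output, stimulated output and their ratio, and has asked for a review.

Basal heat in brown fat is more vulnerable to cold storage than stimulated heat is. Hours on ice, even in BIOPS preservation buffer, can remove about half the baseline despite rewarming, while output with isoproterenol remains much the same. The ratio then exaggerates stimulation. This is why explants that must wait for a shared run belong in nutrient-containing DMEM at 37 °C, for no more than six hours, with their baseline checked against fresh tissue.

Her pieces went into warm medium and were loaded within ten minutes. They were never stored or iced, so her vehicle readings already represent fresh tissue. She needs no holding control or repeat experiment, and can proceed with the ordinary analysis.

1. She should confirm from her records that the pieces weighed roughly 4–22 mg and that tissue plus medium occupied the same volume in each vial, keeping oxygen availability comparable. In a 200 µL fill, a 10 mg piece takes 190 µL of medium.
2. She should leave out approximately the first 45 minutes, when the vials were equilibrating.
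3. She should subtract each morning's medium-only blank from that morning's traces.
4. She should select one time window for all runs, ending before the cumulative heat curves flatten, and divide the heat in that window by tissue mass in grams.
5. She should average the two vehicle pieces and the two treated pieces separately for each mouse, then divide the treated mean by the vehicle mean.
6. She should summarize both absolute outputs and the ratio with confidence intervals, treating the mouse as the independent unit.

Her methods section should state the medium temperature and the time from excision to loading, so that readers can see how the tissue was handled. The ratio can be read just as she intended, as the response of freshly excised brown fat to isoproterenol.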